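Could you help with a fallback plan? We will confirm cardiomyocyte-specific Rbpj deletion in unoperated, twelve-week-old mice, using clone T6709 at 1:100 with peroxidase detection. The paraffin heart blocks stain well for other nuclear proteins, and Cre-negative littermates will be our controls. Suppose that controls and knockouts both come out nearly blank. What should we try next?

Most people would blame overfixation, but good staining of other nuclear proteins makes that a poor first suspect. I would look at your reliance on a single recognition site to represent the whole target. Whatever fails to register at that site goes uncounted. A short PCR test for papillomavirus integration has this weakness: it notices breaks within its own stretch of viral DNA and misses those elsewhere.

What you may be missing is RBPJ in cells with little Notch activity, as in your unoperated hearts. Controls would then resemble knockouts, and a successful deletion would be invisible.

T6709 seems to track Notch activation in sections, for reasons that aren't established, and can barely stain resting heart even at 1:50. So change the clone before adding amplification. Use an antibody to total RBPJ, such as Cell Signaling's rabbit D10A4, with heat retrieval at pH 9 and an overnight incubation at 1:300 and 4°C.

Labs report mixed results, so check the two antibodies side by side. With D10A4, control cardiomyocyte nuclei should stain, while knockout cardiomyocytes should lose the signal and their non-myocyte neighbours keep it.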